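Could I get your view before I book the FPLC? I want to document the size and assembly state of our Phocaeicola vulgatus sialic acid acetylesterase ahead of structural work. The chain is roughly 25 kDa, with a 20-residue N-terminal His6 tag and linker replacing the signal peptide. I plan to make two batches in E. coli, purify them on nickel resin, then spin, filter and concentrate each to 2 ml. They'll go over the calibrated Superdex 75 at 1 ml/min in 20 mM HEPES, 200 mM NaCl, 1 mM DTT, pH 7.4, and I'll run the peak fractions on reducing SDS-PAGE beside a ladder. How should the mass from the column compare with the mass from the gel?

Let's draw what each method sees. The reducing SDS gel takes the protein apart and reports one chain. The column reports the hydrodynamic size of whatever stays assembled, and its calibration assumes that our protein resembles the standards: compact, soluble and indifferent to the resin.

Could an extended monomer pass for a dimer? Apparent mass scales roughly with the cube of the radius, so we would need a radius about 25% larger than that of a globular 25 kDa protein. Esterases of this size and type are normally compact, single-domain α/β proteins. Our floppy 20-residue tag might raise the apparent mass to roughly 28–32 kDa, but it is very unlikely to take it to 50.

Could a carbohydrate-active enzyme stick to the dextran and agarose matrix and run late? This one is expected to recognise acetylated sialic acid, which the resin lacks, and 200 mM NaCl suppresses most ionic interactions. The DTT also makes accidental disulphide-linked pairs unlikely. Our material therefore fits the method's assumptions reasonably well.

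So we can book the FPLC, assuming a preparative column of about 120 ml, which suits a 2 ml load. We should see a gel band near 25 kDa, or about 27 if that figure excludes the tag, and a column mass near that value multiplied by the number of subunits. The two needn't match. Small esterases of this kind often pair up, so my tentative bet is about 50 kDa from the column, roughly twice the gel mass, but only the run can settle the number. A symmetrical peak at roughly 45–55 kDa in both batches supports a dimer, while 25–32 kDa supports a monomer. If it falls between those ranges, we rerun at a lower concentration or use SEC-MALS. If it falls near the void, we need Superdex 200 to separate a larger assembly from aggregate.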